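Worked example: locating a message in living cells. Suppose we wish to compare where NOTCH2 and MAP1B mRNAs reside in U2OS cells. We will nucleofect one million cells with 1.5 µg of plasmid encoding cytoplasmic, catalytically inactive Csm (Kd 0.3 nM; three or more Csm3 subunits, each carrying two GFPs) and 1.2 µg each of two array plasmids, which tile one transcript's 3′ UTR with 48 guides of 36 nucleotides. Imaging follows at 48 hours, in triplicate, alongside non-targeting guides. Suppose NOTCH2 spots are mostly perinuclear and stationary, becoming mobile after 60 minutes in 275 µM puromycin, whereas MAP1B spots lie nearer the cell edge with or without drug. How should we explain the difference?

NOTCH2 mRNA is most likely anchored to the endoplasmic reticulum by its own translation, whereas MAP1B mRNA reaches the periphery by a route that does not need ongoing translation.

NOTCH2 encodes a transmembrane protein. As its signal peptide emerges, the ribosome docks at the translocon and tethers the message to the reticulum, which is densest around the nucleus. Puromycin releases nascent chains and breaks this tether, so the spots begin to move.

MAP1B encodes a cytosolic protein with no signal peptide. Its persistence at the edge in puromycin fits positioning by RNA-binding proteins and microtubule motors, although demonstrating transport would require tracking directed runs.

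Could the bulky label create these patterns? Up to 48 complexes add many megadaltons and may slow diffusion. However, both messages carry the same kind of load, and labelled NOTCH2 moves once puromycin is added, so the load cannot explain its immobility. Binding in the 3′ UTR also leaves the ribosome's path clear. The contrast reflects translation-dependent anchoring of one message and translation-independent localisation of the other.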